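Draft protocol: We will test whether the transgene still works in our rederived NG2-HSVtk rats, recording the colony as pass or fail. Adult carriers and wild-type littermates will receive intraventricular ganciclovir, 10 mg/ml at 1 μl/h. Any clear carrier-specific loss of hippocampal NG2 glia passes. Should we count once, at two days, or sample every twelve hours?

Comments: Toxicity from the drug alone is covered by the identically infused wild types. More interesting is the prolonged killing of dividing cells in a population that repairs itself by dividing. Replacements can then become casualties, which is probably why this regimen can remove about 85% of these glia in one day and over 99% in two, although under 1% divide at rest.

That matters to anyone who needs survivors or a particular depth of loss. Your verdict, however, is the same whether half the cells disappear or nearly all. A time course would spend rats without changing it. Other labs report mixed results, and your planned count already checks your own colony.

1. Infuse both genotypes with 240 μg daily.
2. Collect once, at two days.
3. Count NG2/Olig2 double-positive cells by hemisphere, and pass the colony if carriers have clearly fewer.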